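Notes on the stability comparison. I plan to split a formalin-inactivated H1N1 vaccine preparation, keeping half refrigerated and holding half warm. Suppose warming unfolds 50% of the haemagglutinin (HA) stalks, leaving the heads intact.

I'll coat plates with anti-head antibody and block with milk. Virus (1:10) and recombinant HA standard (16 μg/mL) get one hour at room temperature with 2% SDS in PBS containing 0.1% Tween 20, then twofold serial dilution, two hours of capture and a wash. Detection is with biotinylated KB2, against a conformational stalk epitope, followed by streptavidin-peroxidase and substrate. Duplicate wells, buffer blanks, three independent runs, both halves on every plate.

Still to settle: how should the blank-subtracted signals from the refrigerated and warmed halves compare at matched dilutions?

With heads intact, I'd expect equal capture from both halves, so the warmed half should give about half the signal in the linear range. But that requires the surviving stalks to stay folded until KB2 arrives, and I'm first giving them an hour in 2% SDS.

That is about 70 mM of a denaturing detergent, far above its micellar threshold, and 0.1% Tween is too little to tame it. Could room temperature or formalin cross-links save the epitope? They might preserve some, but holding subunits together doesn't guarantee a native surface, and my recombinant standard lacks those cross-links. Nor can I rely on dilution, because the metastable prefusion stalk is unlikely to refold properly. Carried-over SDS would also impair the capture antibody in the first wells, where antigen is most plentiful.

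So I expect both halves to give weak, similar signals, probably near blank, rather than a dependable 2:1 ratio. The standard should suffer too. I'll replace SDS with a mild detergent, starting around 0.05% Zwittergent 3-14, and confirm that treated standard retains the KB2 signal of untreated standard. Only then should the warmed curve shift by about one twofold dilution.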